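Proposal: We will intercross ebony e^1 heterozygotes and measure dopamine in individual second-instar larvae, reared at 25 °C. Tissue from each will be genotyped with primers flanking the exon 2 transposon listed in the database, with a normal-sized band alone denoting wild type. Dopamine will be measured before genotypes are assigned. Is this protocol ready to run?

Review: Observer bias is little concern, since measurement precedes genotyping.

However, every group assignment depends on a record of the mutation that nobody has tested in these animals. A stock can keep the expected appearance without having the described DNA change, and an assay for that change may then miss every carrier.

Here, an e^1 chromosome that amplifies normally would make all larvae read as wild type. About three quarters would be mislabelled, and the dopamine comparison would be lost.

The annotated exon 2 insertion is not a dependable target, because e^1 stocks can give wild-type-sized products across it. The reason is unknown and laboratories' results are mixed, so please amplify the site from dark homozygous adults before crossing. A normal-sized band rules out this assay. If any loss of ebony function will serve, use e^11, which has a confirmed deletion of about 500 bp and no detectable Ebony protein. Locate the deletion in your stock, place primers outside both ends, and confirm that known heterozygotes show both bands.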